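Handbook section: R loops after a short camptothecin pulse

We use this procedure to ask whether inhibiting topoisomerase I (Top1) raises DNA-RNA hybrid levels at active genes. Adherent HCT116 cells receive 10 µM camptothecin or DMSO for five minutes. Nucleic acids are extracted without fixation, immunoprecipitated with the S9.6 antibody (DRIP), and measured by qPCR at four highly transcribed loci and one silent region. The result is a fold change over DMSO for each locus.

The usual way to catch a brief response is to lyse instantly, but here that underestimates induction. SDS denatures trapped Top1 before it can reseal the DNA, leaving permanent nicks that probably let nearby hybrids unwind during extraction. Short-lived gains can vanish, and persistent ones shrink. DMSO samples have few such nicks, so matched handling does not cancel the loss.

1. Prewarm PBS and drug-free medium to 37°C, because resealing is enzymatic.
2. At five minutes, aspirate and rinse with PBS. Camptothecin binds reversibly, so washing releases it.
3. **Add drug-free medium and incubate for 15 minutes at 37°C.** This step matters most, because it lets Top1 close the DNA. Stagger dishes so that all, including DMSO, get the same interval.
4. Aspirate, add room-temperature SDS/proteinase K buffer, and scrape. Few trapped complexes should now remain to become nicks.
5. Extract and fragment as usual, then add a hybrid-containing spike-in before immunoprecipitation to track pull-down efficiency. Include an RNase H control for specificity. Neither reveals hybrids lost during extraction.
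6. Divide each locus's percent input by the spike-in's, then divide treated by DMSO. Report both pulse and recovery times, since hybrid levels may shift during recovery.

The nick mechanism is inferred, and the interval rests on limited evidence from human cancer lines, so validate it in each new line.

7. Compare immediate lysis with recovery at highly transcribed loci, expecting larger gains after recovery.
8. Check resealing in parallel dishes. Lyse in 1% SDS without proteinase K, sonicate, and precipitate protein-linked DNA on ice with 0.1 volume of 2.5 M KCl. Wash, deproteinize, and quantify the same loci. Choose the shortest recovery that brings enrichment near baseline, because hybrids may also decay.
9. Confirm that gains predate washout by crosslinking at the end of the pulse and immunoprecipitating catalytically inactive RNase H1 (R-ChIP).

Omit recovery when fixing cells directly or measuring peak cleavage complexes.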